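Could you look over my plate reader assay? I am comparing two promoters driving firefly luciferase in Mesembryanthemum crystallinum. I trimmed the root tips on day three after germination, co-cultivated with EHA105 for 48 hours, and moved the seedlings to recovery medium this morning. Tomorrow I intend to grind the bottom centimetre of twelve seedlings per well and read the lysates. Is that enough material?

Make your lysates from cotyledons instead. Although trimming the root gets more seedlings transformed, EHA105 drives transient expression chiefly at the other end of the plant, and roots stay blank in GUS stains. Your planned samples could read near background for both promoters, however many you pooled.

Tomorrow, clip off the cotyledons, blot and freeze them, and lyse equal masses. The support for this pattern is limited and comes from staining, so verify it with your promoters by staining whole seedlings given intron-containing GUS versions of the constructs.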